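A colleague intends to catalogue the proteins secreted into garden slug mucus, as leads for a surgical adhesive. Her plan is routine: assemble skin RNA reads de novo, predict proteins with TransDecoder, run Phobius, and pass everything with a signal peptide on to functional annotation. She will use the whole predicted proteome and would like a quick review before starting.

The tools are suitable, but I would change what happens just before the filter. Phobius gives some TransDecoder proteins a transmembrane helix near the N-terminus where one would expect a signal peptide. Ribbon worm proteins selected for their resemblance to toxins show this behavior, and a slug proteome could too. Under the present plan, any adhesive protein affected would vanish before annotation. I suggest the following steps.

1. Run Phobius on all the proteins, save the full output and keep the signal peptide positives.

2. Put proteins with an early helix and no signal peptide in a separate file. Pay particular attention to any that resemble secreted families.

3. In each, locate the methionine closest to that helix and remove all preceding residues. Keep a table of the original and revised starts.

4. Submit the shortened sequences to Phobius and list those that now have a signal peptide.

5. Align a sample from that list with curated homologs, such as reviewed Swiss-Prot entries. Ask whether the homologs are secreted and whether they begin near the new methionine.

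Steps 2 to 4 matter most, since they give the excluded candidates a second hearing at little cost. It may be that the predicted start sits upstream of the real one, pushing a signal peptide far enough inward to look like a membrane helix, though she need not settle that to see that these proteins deserve a look before deletion. Some could be true membrane anchors, and a longer list is not necessarily a better one, so step 5 should determine whether she adopts the procedure for slugs.

If the homologs agree on both secretion and start position, she should place trimming and rerunning ahead of the filter, and send the recovered proteins for annotation with her original positives as putative secreted components of the mucus.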